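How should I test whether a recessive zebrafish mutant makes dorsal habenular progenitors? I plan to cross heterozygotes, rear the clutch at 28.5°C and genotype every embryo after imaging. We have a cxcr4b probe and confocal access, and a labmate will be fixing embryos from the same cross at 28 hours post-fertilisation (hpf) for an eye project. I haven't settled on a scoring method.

Best answer: Mixing up mutants and siblings is the usual fear, but individual genotyping covers that.

I'd think harder about letting one probe name a cell type. Markers are often shared with populations nobody meant to count, which then inflate the tally. In the mouse abdominal cavity, for instance, the "macrophage marker" CD115 also picks up apparent dendritic cells.

Your extra population is pineal projection neurons. At 28 hpf they form two cxcr4b patches resembling habenulae, while true habenular signal is absent or confined to a few left-sided cells. The patches can remain in mutants lacking the progenitors, so your labmate's embryos could look misleadingly normal.

Fix your own at about 36 hpf. Combine fluorescent cxcr4b staining with HuC/D and a nuclear stain, outline the pineal in dorsal sections, and score each habenula separately. Trust an absence only if essentially all stage-matched siblings are positive, and confirm with brn3a at 48 hpf.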